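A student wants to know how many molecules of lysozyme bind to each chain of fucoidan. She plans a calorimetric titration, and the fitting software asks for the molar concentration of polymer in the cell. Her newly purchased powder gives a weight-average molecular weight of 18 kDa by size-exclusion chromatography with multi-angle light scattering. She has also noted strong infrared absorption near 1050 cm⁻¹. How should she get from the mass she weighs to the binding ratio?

Confirm fucose and sulfate in the untreated powder before entering any molarity. The reason follows from how each number arises.

The binding ratio is moles of bound protein divided by moles of chains. Calculating the denominator as mass divided by molecular weight assumes that the weighed mass is fucoidan. Light scattering cannot test that assumption, because it responds to whatever scatters, and a powder without detectable fucoidan can give a plausible size. If hers were mannitol, at 182 Da, using 18 kDa would undercount molecules about a hundredfold and name the wrong substance. She therefore needs signals that depend on composition.

1. Carbon–oxygen bonds absorb at 1000–1100 cm⁻¹ in both mannitol and polysaccharides, so her band settles little. Sulfate absorbs around 1210–1260 cm⁻¹, and a missing band there is a strong warning.

2. Fucoidan releases fucose when hydrolyzed. Heat 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards, adding an unhydrolyzed aliquot to reveal free sugars. Fucose should be a major component per gram of powder. Shares of detected sugars would ignore everything undetected.

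3. Combustion analysis gives carbon and sulfur. In 100 g there are %S/32 moles of sulfur and %C/72 moles of six-carbon residues. Dividing gives sulfates per sugar = 2.25 × (%S/%C), provided all sulfur is bound sulfate. A value near zero contradicts the label, although no validated cutoff exists.

4. All three measurements describe one powder, so they should agree, ideally with a verified fucoidan run alongside.

If they confirm fucoidan, she can count chains using the number-average molecular weight and fit the ratio. If other components dominate, she has a mixture. If fucose or sulfate is missing, she needs another lot, since dialysis cannot recover an absent polymer. Meanwhile, she should record only the lot and mass concentration, marked "identity unverified."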